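When does dividing by a sensible number fail to rescue a measurement? Respiratory complex I purified from the yeast Yarrowia can carry a second enzyme that consumes the same substrate. Divide the rate by complex I content, and a dead mutant still looks active, because the activity belongs to the passenger.

Or take silicone sheets used to sample pollutants in organs. They also soak up polluted fat, which inflates the reading. Scaling by each organ's fat content fails, because the amount entering the sheet doesn't follow it. Both signals have an extra source that the divisor doesn't describe.

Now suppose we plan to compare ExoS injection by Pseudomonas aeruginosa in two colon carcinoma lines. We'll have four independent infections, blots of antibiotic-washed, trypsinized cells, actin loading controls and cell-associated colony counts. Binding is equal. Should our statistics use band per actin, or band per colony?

Look for the passenger. Bacteria inside the cells bring effector that trypsin can't touch. Actin ignores them, and colonies merge them with bacteria outside. Either ratio could award significantly greater injection to a line that simply internalizes more.

Remember that equally binding lines can differ severalfold in uptake, with bands that follow, though causation is unproven. So add matched slides to each infection. Label surface bacteria first, permeabilize, and label all bacteria in another colour. Score roughly 150 cells per line overall. Don't divide by external counts, which leaves the internal contribution untouched. Plot effector against internal counts, and if they rise together, report exactly that association.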